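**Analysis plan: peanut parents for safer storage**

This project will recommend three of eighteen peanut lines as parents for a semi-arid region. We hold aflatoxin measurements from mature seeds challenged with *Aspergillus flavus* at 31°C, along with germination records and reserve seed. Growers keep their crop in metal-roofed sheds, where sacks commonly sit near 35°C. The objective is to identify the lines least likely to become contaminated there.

**Rationale.** The existing measurements cannot settle the choice. In maize, resistance evident at 31°C can be lost completely at 35°C, a temperature that barely restrains the fungus. That evidence is narrow and may not carry over to peanut, so we will test our candidates hot before recommending any.

**Design.** Intact, viable seeds of all lines, including resistant and susceptible checks, will be assayed concurrently at 31°C and 35°C. Seed mass, moisture, aeration, duration and the regional isolate will be identical, with settings suited to peanut. There will be two runs, each with at least three replicates.

**Primary analysis.** We will fit log toxin concentration to line, temperature and their interaction, with run as a block, and compare lines within each temperature. Selection will use this rule:

Score = the larger of (mean toxin at 31°C, mean toxin at 35°C).

The lowest scores will be preferred. Averaging across temperatures could let a good mild result conceal failure under shed conditions. If every line fails hot, we will obtain more germplasm.

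**Controls.** The checks must separate at 31°C. Their convergence at 35°C will not justify excluding a run, since it may reflect real loss of resistance. Killed seeds will be included at both settings. Toxin that rises with heat only in living seeds will suggest failing defences, whereas little toxin even in killed seeds will suggest a suppressed fungus. Autoclaving can also alter surface barriers, so this control cannot isolate the embryo's role.

**Secondary outcomes.** Sporulation will be recorded and analysed separately, because it is an unreliable guide to toxin. Finalists will also be assayed with a shallow cut over the embryo, as rankings may change in damaged seed.

**Scope.** Conclusions will apply to mature seed, one isolate and constant temperatures. Any claim about preharvest resistance will require field trials.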